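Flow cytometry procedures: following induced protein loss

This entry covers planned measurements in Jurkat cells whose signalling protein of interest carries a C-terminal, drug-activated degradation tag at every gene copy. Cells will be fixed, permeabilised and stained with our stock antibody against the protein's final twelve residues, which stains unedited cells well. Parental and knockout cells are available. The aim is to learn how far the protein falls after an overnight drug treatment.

1. Stain parental, knockout and untreated tagged cells first. On denaturing blots of Plasmodium falciparum, serum against the tail of the protein MTRAP overlooks it when the degradation tag DDtm adjoins that tail. A similar failure here would make protein-filled cells score as empty.
2. Stain matching aliquots with an antibody against a distant region or the tag. This tests for the fusion independently.
3. Blot parental and untreated tagged lysates with both antibodies, because cytometry gives no sizes. Seek a band unique to tagged cells, near native size plus the tag.
4. Choose an antibody that detects the fusion in fixed cells too, since recognition can differ between assays.
5. Subtract knockout background from the tagged cells' median fluorescence, then calculate loss as 1 − (treated / untreated).

A trainee asks, "Can I count on the second antibody, and what if it won't stain?"

You cannot assume it will. Distant antibodies reveal the MTRAP fusion on blots, but fixation can hide binding sites. If neither antibody stains, measure depletion by blot with one that shows the fusion.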